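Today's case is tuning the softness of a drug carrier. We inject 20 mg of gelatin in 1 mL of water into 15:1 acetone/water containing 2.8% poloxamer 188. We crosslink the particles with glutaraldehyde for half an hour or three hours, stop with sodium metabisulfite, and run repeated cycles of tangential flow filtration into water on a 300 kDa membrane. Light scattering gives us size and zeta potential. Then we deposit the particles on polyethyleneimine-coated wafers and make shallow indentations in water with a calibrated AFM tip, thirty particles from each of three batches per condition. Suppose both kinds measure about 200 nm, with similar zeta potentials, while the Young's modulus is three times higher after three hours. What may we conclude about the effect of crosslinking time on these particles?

Let's follow the gelatin. It precipitates in acetone, glutaraldehyde links its chains, and metabisulfite quenches the remaining aldehyde. In water, the network swells and unattached chains can wash out. The half-hour particles may lose more material, but that is part of what crosslinking time does to the finished carrier. We measure the particles that survive washing.

Could poloxamer travel with them? Its chains are about 8 kDa, far below the 300 kDa cutoff, and any micelles dissociate on dilution, so repeated filtration should remove nearly all the free surfactant. An adsorbed layer might remain and slightly shift size or zeta potential. To explain a threefold modulus difference, though, it would have to bear substantial load and differ greatly between preparations. A hydrated layer a few nanometres thick, after identical washing, is a poor candidate.

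Next we put the particles on polyethyleneimine, where they may flatten and let the tip feel the wafer. Shallow indentation limits this, typically to errors of roughly tens of percent. Softer particles also flatten more and so appear stiffer, which would tend to shrink our difference. Similar sizes and charges give us little reason to suspect very different attachment.

We may conclude that extending crosslinking from half an hour to three hours makes these washed, hydrated particles about three times stiffer under our AFM conditions, without appreciably changing their size or zeta potential. More crosslinks in the gelatin network are the likeliest explanation, and crosslinking time is a workable way to tune this carrier's softness.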